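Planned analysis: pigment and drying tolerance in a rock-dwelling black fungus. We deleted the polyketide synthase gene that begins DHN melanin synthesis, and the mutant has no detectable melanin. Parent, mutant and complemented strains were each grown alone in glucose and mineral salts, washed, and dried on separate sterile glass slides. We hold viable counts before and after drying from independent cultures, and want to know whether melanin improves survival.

The synthase mutant will be treated as melanin-free throughout the assay. An early deletion can mislead when a host, a neighbor or a complex substrate supplies a later intermediate, such as scytalone, that the surviving enzymes convert to product. That situation calls for a downstream deletion and a feeding test. Here, each strain grew alone on defined ingredients and was tested on bare glass. Nothing could supply the intermediate, so the existing strains answer the question.

For each culture, we will calculate log survival as log10(count after drying / count before drying). We will average slides from the same culture, then estimate the difference between mutant and parent with a 95% confidence interval. The smallest difference of biological interest will be fixed before the counts are examined.

Lower survival in the mutant, restored by complementation, will support a protective role for melanin. An interval that excludes a meaningful loss will indicate that melanin is dispensable under this drying regime. An interval covering both zero and a meaningful loss will be reported as inconclusive.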